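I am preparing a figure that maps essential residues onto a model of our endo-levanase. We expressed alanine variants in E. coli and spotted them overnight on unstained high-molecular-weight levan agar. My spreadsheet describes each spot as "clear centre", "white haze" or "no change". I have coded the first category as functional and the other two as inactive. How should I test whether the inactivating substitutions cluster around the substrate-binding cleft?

Revisit the inactive labels before testing for clustering. Levan agar can turn whiter when an endo-levanase partly digests it, with clearing probably requiring further digestion. Your hazy variants may work well, and your map would then mark dispensable residues as essential.

Recode both haze and clearing as candidate activity. On a fresh plate with wild-type and empty-vector controls, take plugs under the growth, within the zones, at their edges and from remote agar. Include unchanged spots too. Melt the plugs at 100°C and separate 0.5 µL of each by silica thin-layer chromatography alongside levan, fructose, sucrose, 1-kestose and nystose. A ladder of oligosaccharides found near a variant, but not in remote or empty-vector agar, supports retained endo-activity. This check matters because the link between appearance and digestion has had little testing across enzymes.

Next, measure initial reducing-sugar release and check soluble enzyme levels, so that poor expression is not mistaken for lost catalysis. Define impaired variants from those measurements. You can then compare their distances to the cleft with those of random sets drawn from the positions you mutated.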